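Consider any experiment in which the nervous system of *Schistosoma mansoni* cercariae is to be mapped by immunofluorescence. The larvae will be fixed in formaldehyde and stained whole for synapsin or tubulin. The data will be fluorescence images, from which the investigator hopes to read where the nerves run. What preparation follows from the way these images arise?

A nerve appears only if antibody both reaches it and recognizes its target. Proteinase K is routinely used to improve access, yet in cercariae the treatment reduces synapsin staining and often erases neural tubulin labeling. Protonephridia keep their tubulin signal, so their brightness cannot vouch for the nerves.

The treatment comprises enzyme, SDS and post-fixation. Enzymatic damage to epitopes is the leading explanation, but either companion step might be at fault. It follows that the treatment should go as a whole. For tubulin, simply retain the usual fixation.

For synapsin, fix for 2 hours in 4% formaldehyde in artificial pond water and provide access with 20 minutes in 1% SDS in PBS. Rinse, block and add the anti-*Drosophila* synapsin monoclonal. To lift signal above noise, apply peroxidase-conjugated secondary (1:100) for 2 hours at room temperature, wash for 2 hours and develop with fluorescein tyramide (1:50).

Is this sure to work? With this antibody in cercariae, the recipe works whichever explanation holds, and it also works in miracidia. It is not proven superior to alternatives, and carries no guarantee for other stages or synapsin antibodies. For cercarial synapsin, use it as written.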